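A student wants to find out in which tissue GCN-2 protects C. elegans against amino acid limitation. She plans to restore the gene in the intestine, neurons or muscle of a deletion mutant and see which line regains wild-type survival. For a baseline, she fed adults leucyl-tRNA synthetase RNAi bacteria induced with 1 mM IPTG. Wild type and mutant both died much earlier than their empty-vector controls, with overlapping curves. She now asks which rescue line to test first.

**Can this assay identify the tissue yet?**

It cannot, because there is no survival deficit for a transgene to rescue. Her induction may have erased it. A protective pathway can probably buffer a partial shortage of synthetase, whereas severe depletion kills worms with or without that protection.

**What should she change first?**

She should titrate the knockdown. She can induce cultures with 0.1, 0.25 and 1 mM IPTG, initially matching the plates to each dose, and feed from late L4. Induction time and bacterial density stay fixed. The aim is a dose that costs wild type roughly 15–20% of its mean lifespan. That target rests on limited evidence, so she should carry two doses forward.

**When is she ready to compare tissues?**

She is ready once the mutant reproducibly fares worse. She should compare treated strains by log-rank test and calculate each strain's loss as 1 − (mean lifespan on RNAi / mean lifespan on identically induced empty vector). After confirming similar knockdown by qRT-PCR, she can ask which transgene brings the loss back to the wild-type level.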